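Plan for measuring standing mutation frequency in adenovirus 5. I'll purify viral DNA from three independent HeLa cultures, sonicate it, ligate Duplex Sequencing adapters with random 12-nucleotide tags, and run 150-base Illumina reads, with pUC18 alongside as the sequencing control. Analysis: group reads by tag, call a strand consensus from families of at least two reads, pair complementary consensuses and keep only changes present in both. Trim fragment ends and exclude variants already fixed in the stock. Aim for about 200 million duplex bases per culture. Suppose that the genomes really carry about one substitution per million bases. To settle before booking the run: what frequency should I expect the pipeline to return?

Let's put the signal on the board first: 200 million duplex bases at one substitution per million gives about 200 real calls per culture. To shift that by half, we would need about 100 false ones.

Could two-read families supply them? Provided disagreements are masked, a sequencing error must hit both reads identically, then appear as the complementary change in the other strand's consensus. Early PCR errors and damage are likelier to survive within one family, but even allowing a rough strand-consensus error of 10⁻⁴, matching errors occur at about 10⁻⁸ divided by three. That is around one false call, or a few given uneven error rates. Requiring three reads would mostly cost us yield.

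What could defeat the independence of the strands? Sonication leaves overhangs and nicks, and end repair can copy a damaged base into the opposite strand before tagging. Trimming removes much of this, although some internal events survive. For clean DNA, we might roughly allow one to a few per ten million bases. That would matter greatly for a true frequency of 10⁻⁷, but here it is a modest addition. Identically processed pUC18 will flag a larger problem, though its own mutations mean we shouldn't simply subtract its count.

So we should expect about 1 × 10⁻⁶ substitutions per base, perhaps slightly higher at 1.1 to 1.3 × 10⁻⁶. That means roughly 200 to 260 calls per culture, with counting noise near 7%, using only bases retained after trimming as the denominator. We can book the run as planned.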